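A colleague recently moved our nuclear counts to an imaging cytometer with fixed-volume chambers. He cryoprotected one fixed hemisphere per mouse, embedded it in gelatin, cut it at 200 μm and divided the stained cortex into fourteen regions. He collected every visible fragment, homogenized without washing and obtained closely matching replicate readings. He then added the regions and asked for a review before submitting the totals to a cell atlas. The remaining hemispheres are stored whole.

The counting may be excellent, but the totals could still be 25-30% too low. The cytometer sees only what enters the suspension, and replicate readings share any earlier loss. Nuclei cut by the blade account for only a few percent. The rest probably disappears in small amounts as many fragments are cut, trimmed and transferred, although these contributions have not been separated. He should measure recovery across the whole procedure before submitting.

1. Dissect the cortex from each stored hemisphere without sectioning it. Follow the same outer boundaries and treat white matter identically, since any difference will distort the apparent loss.
2. Homogenize that cortex whole and count its nuclei on the same instrument.
3. Confirm that the sectioned pieces were pooled by region, homogenized in a known volume, such as 500 μl containing DAPI, and sampled straight from the homogenizer.
4. Calculate F = intact total / sum of the fourteen regions for each mouse.
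5. Multiply each region by its own mouse's F, and then average across mice. Submit the raw counts and factors alongside the corrected values.
6. Check that F is similar between animals, and compare intact totals with independent counts that define cortex the same way. Agreement between corrected sums and intact totals is guaranteed by the arithmetic and validates nothing.

His report should state that the correction assumes symmetric hemispheres and equal proportional loss among regions and cell types. Regional percentages will stay the same, and selective loss will remain.

If a stored hemisphere proves unusable, his preparation is suitable for a factor of about 1.4, labelled as borrowed. The evidence behind it is narrow, so he should allow at least 1.25-1.6 and compare it with his measured factors. He should never apply it to whole homogenates or stereological counts, and he must recalibrate for a different section thickness, larger brains or coarser dissection.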